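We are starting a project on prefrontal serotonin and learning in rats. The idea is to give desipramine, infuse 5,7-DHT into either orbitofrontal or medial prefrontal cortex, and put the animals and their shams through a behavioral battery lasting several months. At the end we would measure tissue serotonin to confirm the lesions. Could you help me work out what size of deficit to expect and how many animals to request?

The most important change is to verify the lesions in separate animals collected during your decisive test. Local infusions leave most raphe cell bodies alive, and serotonin returns, probably as axons grow back. At three weeks, plan on losses of roughly 80% in orbitofrontal cortex and 90% in medial prefrontal cortex. Past three months, expect the orbitofrontal deficit to be essentially gone and the medial prefrontal deficit to have partly closed.

1. Write out the battery in weeks after surgery and put the essential test first. A late absence of impairment might only mean that serotonin has returned.
2. Request a verification cohort for each region, with the same infusions and its own shams. Collect it as the essential test begins. If your claim requires continuing depletion, add a collection at the end of that period.
3. Base the numbers on the deficit at collection. Rats per group ≈ 16 × (SD/difference)² + 1, for 80% power at a two-sided alpha of 0.05. With an assumed SD of 30 percentage points, an 80-point difference needs four. Chasing a 10-point remnant would take about 145, and there may be no remnant. Use your own SD and allow for attrition.
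4. Assay noradrenaline, dopamine and adjacent cortex for selectivity, always testing raw concentrations against shams. Avoid normalizing to adjacent tissue, because medial prefrontal serotonin can rise after an orbitofrontal lesion.
5. Use the final assay to describe recovery. Normal values justify neither excluding rats nor calling the surgery a failure. Explain in your report that the early cohort validates the procedure without confirming each behavioral animal's lesion.

These expectations rest on limited evidence from males of one strain. The recovery curve is not established, and a small lasting orbitofrontal deficit remains possible. Check the timing with pilot collections at your own dose.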